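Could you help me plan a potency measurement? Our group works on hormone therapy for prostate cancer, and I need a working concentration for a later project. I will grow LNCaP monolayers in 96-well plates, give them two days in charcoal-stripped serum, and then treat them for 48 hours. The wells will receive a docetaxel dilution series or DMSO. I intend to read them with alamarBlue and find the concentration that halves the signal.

Resazurin fluorescence is the product of cell number and dye reduction per cell, so it follows cell number as long as treatment leaves the second factor roughly alone. Abiraterone acetate and enzalutamide can break that condition in androgen-deprived monolayers, lifting the signal above vehicle with no gain in cells.

Your wells receive neither drug. With docetaxel, fluorescence and DNA fall together, and alamarBlue remains a useful proxy. Go ahead with a standard dose response.

1. Choose a seeding density and dye incubation that keep the vehicle wells in the linear range on the final day. Try 3% reagent for two hours first.
2. Prepare a broad docetaxel series, such as threefold steps from about 0.1 nM to 1 µM, with equal DMSO throughout and at least three wells per dose.
3. Use DMSO in stripped serum as the reference. Include a complete-serum vehicle as well, to show how much the medium change lowers the signal by itself.
4. Reserve cell-free wells containing medium, drug and dye as blanks.
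5. After 48 hours, inspect the cells, add the reagent, and read every plate after the same incubation time.
6. Calculate percent of vehicle as 100 × (treated − blank) / (vehicle − blank).
7. Fit a four-parameter logistic curve against log concentration and read off where it crosses 50% of vehicle. If it levels off above that, report the plateau and the curve's midpoint instead.
8. Repeat the experiment on three independent occasions and report the spread.

You can interpret a falling signal as fewer viable cells than in the vehicle wells. Separating killing from arrested division would take a dedicated death assay, but you do not need that to choose a working concentration. If the later project adds an anti-androgen, use DNA or counts for those comparisons.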